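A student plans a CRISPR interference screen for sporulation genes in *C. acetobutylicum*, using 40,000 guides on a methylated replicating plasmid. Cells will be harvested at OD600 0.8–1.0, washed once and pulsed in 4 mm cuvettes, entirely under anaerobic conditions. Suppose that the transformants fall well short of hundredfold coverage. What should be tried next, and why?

Model answer: Oxygen injury is the usual suspect with this organism, but the cells are never exposed to air. The more telling feature is that a procedure demanding very high yield starts from a fairly mature culture. Growth stage can strongly influence transformation, possibly because young cells are more receptive to DNA.

Here four million transformants are required, whereas the planned harvest may supply only thousands per microgram. Guides would go missing by chance, and real sporulation genes would be overlooked.

The student should collect cells in early exponential phase, at OD600 0.2–0.25, and compensate with about five times the volume. They should be washed twice in ice-cold anaerobic buffer, concentrated 200-fold, supplemented with 10% DMSO and given at least four hours after the pulse. The combination can improve yield by about three orders of magnitude, although reports from other laboratories are mixed. It should therefore be checked first with a single plasmid, comparing harvest densities while holding final cell concentration and recovery time constant.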